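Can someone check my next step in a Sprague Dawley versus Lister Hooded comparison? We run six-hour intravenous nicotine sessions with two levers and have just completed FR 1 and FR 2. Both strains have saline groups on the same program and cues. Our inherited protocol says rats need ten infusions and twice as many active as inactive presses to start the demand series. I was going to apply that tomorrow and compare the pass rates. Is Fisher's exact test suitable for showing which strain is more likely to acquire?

Best answer: Fisher's test is fine, but tomorrow's cut could bias the counts you feed it. Some rats take lots of nicotine while hitting both levers, then favor the active one once the work increases. Presumably accuracy hardly matters at FR 2. Remove them and the strain that discriminates later can look much less likely to acquire than it is. Keep those rats running.

First, replace the ten-infusion rule, since saline rats might manage that in six hours. For each strain and each run of three consecutive sessions, starting with sessions one to three, calculate the top of the saline mean's 95% confidence interval. That is mean + t × SD/√n, where n counts the saline rats and t has n − 1 degrees of freedom. A nicotine rat's average must beat that value on the same days. Score your 2:1 rule over those windows too.

Next, test catheters and exclude any that fail. Rats with saline-level intake are non-acquirers. Everyone above the limit starts the demand series, with or without a lever preference.

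Before they start, write down when you will reassess, for example over any three consecutive demand sessions. Rats newly reaching 2:1 count as late acquirers and belong in your demand fits. Those that never get there are non-acquirers. Ignore the infusion threshold at this stage, as rats consume less when it costs more.

Finally, show three pass rates per strain: through FR 1, through FR 2, and through escalation. The early ones still tell you about speed, and a nonsignificant final comparison doesn't mean the strains are alike.

This hasn't been widely tested, and the rats also gain age, practice and exposure as ratios climb. See whether your saline animals pass both rules, whether omitting late acquirers changes demand, and whether intake comparisons differ between all rats and acquirers. Also tally why each rat failed. If all your failures barely take nicotine, reassessment will add little.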